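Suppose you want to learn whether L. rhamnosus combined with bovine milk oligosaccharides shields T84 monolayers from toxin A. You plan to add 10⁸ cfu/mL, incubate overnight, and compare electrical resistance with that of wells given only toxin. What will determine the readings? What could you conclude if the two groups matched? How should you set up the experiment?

**What determines the readings?** They arise from a night of contact between live bacteria, oligosaccharides and challenged cells, and depend on starting density. Protection is strongest at 10⁵ cfu/mL and absent above 10⁷, for unknown reasons.

**What would matching groups show?** They would show only that this inoculum fails, as expected even for a working pair.

**How should you set it up?** Test tenfold inocula from 10⁴ to 10⁸, with and without oligosaccharides, under toxin and without antibiotics. Confirm and use the density at which the combination preserves most resistance.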